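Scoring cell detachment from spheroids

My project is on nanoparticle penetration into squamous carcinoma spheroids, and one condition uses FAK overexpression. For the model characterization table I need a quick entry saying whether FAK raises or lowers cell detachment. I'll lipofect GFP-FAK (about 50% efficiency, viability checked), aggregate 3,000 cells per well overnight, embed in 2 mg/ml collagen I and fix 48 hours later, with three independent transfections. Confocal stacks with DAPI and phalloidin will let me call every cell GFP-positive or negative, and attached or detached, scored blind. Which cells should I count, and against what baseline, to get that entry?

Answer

With half your cells transfected, the tempting comparison is green against non-green within each spheroid, since they share a gel and a history. Whether that works depends on how green cells could end up overrepresented among the detached ones without FAK making the spheroid shed more.

Dying cells round up and come loose, but you have checked viability, and DAPI will show condensed or fragmented nuclei, so that worries me little. Plasmid dilution will turn some expressing cells dim by fixation, although over roughly three days that should mostly blur a difference. Imaging depth matters more. A 3,000-cell spheroid is probably around 200 µm across, so weak GFP in the core is easier to miss than in an isolated cell out in the collagen. That alone could make detached cells look enriched for FAK.

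The deeper difficulty is that the negative cells aren't an independent baseline. Lipofection favours cycling cells and those with exposed membrane, which in a squamous culture may already be the less cohesive ones. The two populations also share junctions and matrix. If FAK cells open tracks that their neighbours follow, both detach more and you see no difference. If FAK cells sort to the surface during aggregation, they can dominate the escapees while total shedding stays unchanged. Your nanoparticles will meet the whole mixed spheroid, so that is what the table should describe.

I would count every detached cell, green or not, per spheroid, against spheroids lipofected in parallel with GFP alone at similar efficiency. Equal seeding gives you a reasonable denominator without having to classify the core. Average the spheroids within each transfection, report the FAK-to-GFP ratio for each of the three, and enter a direction if they agree, or "no clear change" if they don't. I can't tell you which way it will go, but I'm confident this comparison answers your question.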